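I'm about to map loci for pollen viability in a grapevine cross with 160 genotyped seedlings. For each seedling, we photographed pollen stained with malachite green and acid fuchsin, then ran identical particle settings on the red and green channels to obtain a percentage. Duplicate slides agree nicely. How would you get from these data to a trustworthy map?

Your phenotype comes from dividing cytoplasm-stained objects in green by all grains in red. Certain genotypes produce small stained protrusions on viable pollen, which swell only the numerator, and do so repeatably. You could end up mapping that tendency.

Recount before mapping. Using grains measured across the family, choose a red size threshold that keeps aborted pollen and a higher green threshold slightly below the smallest viable pollen. Examine overlays and hand counts for seedlings whose values drop most, confirming that only protrusions were lost. Then run your scan on the corrected percentages.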